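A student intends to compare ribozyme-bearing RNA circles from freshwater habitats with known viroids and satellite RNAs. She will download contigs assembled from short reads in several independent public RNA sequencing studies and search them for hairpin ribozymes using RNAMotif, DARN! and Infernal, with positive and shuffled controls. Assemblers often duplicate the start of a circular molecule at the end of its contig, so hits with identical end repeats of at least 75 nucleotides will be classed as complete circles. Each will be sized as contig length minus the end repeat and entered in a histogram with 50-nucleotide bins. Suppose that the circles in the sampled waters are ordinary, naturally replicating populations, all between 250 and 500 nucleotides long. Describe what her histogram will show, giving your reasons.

An assembler travels once around a circle and repeats the starting overlap, so subtracting that repeat gives the unit length. Rolling-circle replication produces multimers, but their reads collapse onto the same loop in the assembly graph.

Could variants or sequencing errors be joined in tandem, doubling the apparent size? The copies would have to differ enough to share almost no assembly-length words. Variants within an ordinary population share long identical stretches, so their differences form small bubbles that are merged or break the contig. Tandem assemblies should therefore be rare.

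Her histogram will show essentially the true sizes, concentrated in the five bins from 250 to 500 nucleotides.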